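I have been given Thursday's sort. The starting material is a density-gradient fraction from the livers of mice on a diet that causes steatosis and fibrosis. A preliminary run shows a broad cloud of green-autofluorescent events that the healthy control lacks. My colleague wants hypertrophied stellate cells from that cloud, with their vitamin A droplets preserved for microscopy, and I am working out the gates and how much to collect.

My instinct is to take the most granular events, since droplets scatter light. However, those mostly reach the tube as opaque cells with diffuse fluorescence and no distinct droplets. Rerunning them would only confirm that they are green. What I need is a side-scatter ceiling.

After removing debris and doublets, I'll display side scatter linearly, ideally from the 561 nm laser, against log green fluorescence. A log scatter scale would compress the bands I want to separate. I'll keep events brighter than both the healthy cells and the dim population, then take trial samples of medium and high scatter.

Preparations vary widely and the evidence is limited, so I'll inspect 100–200 cells per sample by phase contrast and fluorescence. I'll set the ceiling where opaque cells take over and collect the medium band beneath it.

I should expect only about half to be intact. I'll therefore sort two to three times the number needed, plus extra for handling losses, and tell my colleague to choose cells with distinct droplets on Thursday itself.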